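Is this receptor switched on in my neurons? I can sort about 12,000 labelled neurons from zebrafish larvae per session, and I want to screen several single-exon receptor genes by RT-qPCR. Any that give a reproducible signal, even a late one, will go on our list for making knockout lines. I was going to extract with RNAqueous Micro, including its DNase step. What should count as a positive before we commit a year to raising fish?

Every neuron carries these genes, expressed or not, so leftover genomic DNA can make a silent receptor look positive. RNAqueous Micro's DNase can leave DNA, and some may survive a second digest. Start with RNeasy Plus Micro, whose gDNA Eliminator column removes nearly all of it at low input. That preference rests on limited embryo data, so run 2 ng of RNA without reverse transcription against an ordinary genomic target and a more sensitive multicopy repeat. A weak repeat signal alone means traces. If both amplify, digest and retest. Count only receptor signals clearly above their own no-RT controls.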